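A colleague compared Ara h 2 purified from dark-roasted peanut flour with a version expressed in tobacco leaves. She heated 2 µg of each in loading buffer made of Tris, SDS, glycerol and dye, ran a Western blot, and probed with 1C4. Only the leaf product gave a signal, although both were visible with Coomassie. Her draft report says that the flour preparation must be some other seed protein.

Trusting a blank lane because the positive control worked is customary, but this control cannot vouch for the natural protein. Antibody 1C4 binds recombinant Ara h 2 with or without reduction, whereas it can miss the roasted-peanut form completely unless that is reduced. Her buffer lacked reductant, an omission that neither a disulfide-rich structure nor a working ELISA would justify.

She should repeat the blot after heating both samples with 75 mM DTT at 95 °C for 10 minutes. A doublet around 16–18 kDa would support identity despite the earlier blank.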